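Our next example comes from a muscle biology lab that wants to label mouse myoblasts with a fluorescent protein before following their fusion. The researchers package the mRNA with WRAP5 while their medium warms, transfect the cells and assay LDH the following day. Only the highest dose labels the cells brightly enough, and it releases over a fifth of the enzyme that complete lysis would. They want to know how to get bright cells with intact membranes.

Most of you will suggest using less peptide, on the assumption that the total amount determines the damage. Lowering the dose is sensible when you can afford it, but here it costs the signal. There is another variable available, which is the time the peptide and mRNA spend together. Two tubes of identical composition can treat cells quite differently, and the one that has spent a month or more in the cold can be far milder while remaining effective.

These researchers should therefore combine 3 nmol of WRAP5 with each microgram of mRNA, giving charge ratio 5, and store the complexes at 4 °C for 30 to 90 days. They should then treat neighboring wells with stored and newly made complexes, withhold serum for four hours, and read fluorescence and LDH at 24 hours. Less leakage with adequate brightness favors the stored tube.

That comparison is essential, because what little we know comes from HeLa cells and a short transcript. Myoblasts may respond differently, another peptide would need its own test, and you should not carry the idea over to lipid particles.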